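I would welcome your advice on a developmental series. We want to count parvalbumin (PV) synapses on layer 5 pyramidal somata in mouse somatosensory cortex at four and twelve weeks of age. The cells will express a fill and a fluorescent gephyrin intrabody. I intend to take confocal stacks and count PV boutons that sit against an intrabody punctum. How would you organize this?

Start by testing your counting rule. With this kind of imaging, around 60% of PV boutons touching a soma can show no gephyrin. Some may serve neighbouring cells, but a fifth to a third of real inhibitory synapses here also lack detectable gephyrin, so requiring a punctum loses synapses.

The picture varies from one lab to another, so pilot about three mice per age. Without viewing the intrabody, mark about 100 PV/VGAT contacts per mouse with GABA-A receptor α1 on the somatic side. Then look for gephyrin in every plane. Include nearby dendrites as a labelling control and shifted channels for chance overlap.

Keep your rule if almost all are positive at both ages, well beyond chance. If not, and high-resolution imaging shows that the negatives are synapses, drop it.

For confocal counting, then try the fill with PV, VGAT and α1. That combination is not yet validated, so compare a subset with array tomography. Once they agree, use it at both ages and record gephyrin as a separate measurement.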